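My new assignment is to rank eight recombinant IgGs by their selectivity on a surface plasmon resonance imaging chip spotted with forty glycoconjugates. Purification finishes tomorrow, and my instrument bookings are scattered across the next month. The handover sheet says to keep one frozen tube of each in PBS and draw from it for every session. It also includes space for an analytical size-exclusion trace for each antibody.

One tube per antibody means repeated thawing without protection. That can make IgG stick to particular conjugates, and the chip would report this as real binding. A tidy size-exclusion peak would not rule it out.

So I am changing the sheet. After reading absorbance and reserving unfrozen material, I will add 50 µL of 1 M trehalose per 200 µL of IgG, before anything freezes. That makes 0.2 M trehalose and lowers the protein concentration by a fifth. Albumin at 1% would protect too, but would spoil later absorbance and chromatography checks. Each booking gets its own quickly frozen aliquot from −80 °C. Sugar shifts refractive index, so my blank injections must match.

Quality has to be read from the chip. I am extrapolating from fluorescence arrays, so I will inject an irrelevant anti-protein IgG both fresh and after several unprotected freezes, and mark the spots that respond only after stress. A stabilized portion of that control will accompany each session. Candidates confined to the marked spots get no rank until I have retested fresh protein.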